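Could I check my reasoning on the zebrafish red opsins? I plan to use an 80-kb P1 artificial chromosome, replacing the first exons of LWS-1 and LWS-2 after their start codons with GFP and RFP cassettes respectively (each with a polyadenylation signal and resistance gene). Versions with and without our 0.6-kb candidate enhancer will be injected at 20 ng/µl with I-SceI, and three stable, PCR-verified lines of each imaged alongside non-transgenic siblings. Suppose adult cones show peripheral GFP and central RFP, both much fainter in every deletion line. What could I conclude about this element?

The signal begins as transcription from each opsin promoter on the integrated clone. Resistance cassettes or neighbouring chromatin could redirect it to the wrong cells. However, 80 kb preserves much of the native context, both versions carry the same cassettes, and peripheral LWS-1 with central LWS-2 matches the native adult arrangement. Serious misrepresentation is therefore unlikely.

Integration could also leave part of the clone behind or change its copy number. This could easily dim one line, but it would have to affect all three independent, PCR-verified deletion lines while sparing the intact ones.

Each transcript then ends at its added polyadenylation signal, leaving the downstream opsin sequence behind, and yields a fluorescent protein that matures and turns over. Those steps are identical between versions. At imaging, non-transgenic siblings reveal the contribution of retinal autofluorescence. Nothing after transcription plausibly explains a large, consistent loss.

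The supported conclusion is that the 0.6-kb element is a shared positive cis-regulatory element, needed for normal expression levels of both LWS-1 and LWS-2 in adult cones in this construct. If the faint signals retain their regional pattern, at least some spatial information lies elsewhere. Sufficiency, and necessity at the native locus, remain separate questions.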